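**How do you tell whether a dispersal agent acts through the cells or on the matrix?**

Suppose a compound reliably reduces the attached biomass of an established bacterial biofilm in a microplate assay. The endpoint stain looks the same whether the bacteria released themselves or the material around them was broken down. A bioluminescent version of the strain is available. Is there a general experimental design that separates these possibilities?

**Best answer**

Arrest metabolism reversibly with sodium azide, and verify the arrest. Borrowing a preservative concentration can leave the cells working, so that a compound which needs them appears not to. For established *Salmonella* in dilute broth, a realistic starting point is 6% (w/v) for 2 hours. Little is known about how well this transfers, so calibrate your own system.

Cover 0.5–10% on grown biofilms, include azide-free wells, and measure luminescence at 15-minute intervals. Take the smallest dose that keeps light at background for the assay's duration.

Following pretreatment, give half the wells fresh azide at that dose and half plain medium. Within each half, compare compound with vehicle by crystal violet after 2 and 4 hours. Verify that azide itself removes no biomass, and include an equimolar sodium chloride control.

Dispersal that is blocked by azide and restored by washout points to active cells. Dispersal in wells that stay dark suggests a metabolism-independent action. No dispersal in either half is inconclusive.

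Handle azide as potentially lethal, weighing it in a fume hood and rinsing it out before any acid is used.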